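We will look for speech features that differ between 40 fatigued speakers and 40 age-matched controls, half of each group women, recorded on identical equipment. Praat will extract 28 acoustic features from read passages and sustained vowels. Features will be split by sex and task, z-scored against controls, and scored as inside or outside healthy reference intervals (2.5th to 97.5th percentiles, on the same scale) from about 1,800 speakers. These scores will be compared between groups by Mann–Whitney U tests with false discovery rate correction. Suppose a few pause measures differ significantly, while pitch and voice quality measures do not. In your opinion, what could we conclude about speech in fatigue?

A fatigued speaker arrives, waits, hears instructions and then performs briefly for a microphone. That attention can rouse a tired person enough to hold a steady vowel for a few seconds, whereas a passage demands continued breath planning and concentration. Such compensation could shrink some effects, although a short wait is unlikely to remove established fatigue. The speaker is probably still fatigued when recorded, with a voice that has shifted modestly but remains within the wide range of healthy voices.

That is where the scoring matters. Anyone inside the reference interval receives the same score, however far their voice has moved. For a roughly normal feature, with controls resembling the reference population, a shift of half a standard deviation raises the proportion outside from 5% to about 8%, or from two speakers in 40 to three. Even a full standard deviation gives only about 17%, or seven speakers against two. That would usually miss significance even before correction, although the continuous values would reveal it almost every time. Mann–Whitney tests on binary scores merely compare proportions and cannot recover the lost information. Testing the sexes separately would weaken them further.

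Pause measures can have long tails, so a subset of speakers who hesitate markedly could cross the limits while a consistent shift in everyone's pitch goes unseen. The supposed pattern could thus arise even if fatigue affects both substantially.

The supported conclusion is that fatigued speakers differ in how often certain pause measures fall outside healthy limits, presumably more often. It does not follow that pitch and voice quality are unaffected, or that fatigue acts mainly on timing. The continuous z-scores should be compared with the same false discovery correction and reported with effect sizes and confidence intervals, keeping the out-of-range proportions as a secondary description.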